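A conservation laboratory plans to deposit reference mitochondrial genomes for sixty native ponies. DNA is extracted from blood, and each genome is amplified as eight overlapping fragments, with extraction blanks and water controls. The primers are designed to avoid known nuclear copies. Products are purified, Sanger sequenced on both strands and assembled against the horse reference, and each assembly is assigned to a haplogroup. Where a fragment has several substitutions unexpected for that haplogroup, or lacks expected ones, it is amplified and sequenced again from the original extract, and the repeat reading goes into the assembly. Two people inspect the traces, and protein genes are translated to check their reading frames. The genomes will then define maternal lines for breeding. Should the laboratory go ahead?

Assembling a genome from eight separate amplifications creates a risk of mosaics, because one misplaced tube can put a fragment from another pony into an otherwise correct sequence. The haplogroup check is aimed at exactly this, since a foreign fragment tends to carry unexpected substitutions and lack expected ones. However, a mismatch shows only that two parts disagree, without saying which is foreign. Would the planned repeat look any different if the majority were at fault? Suppose several products from another pony were filed under this one, leaving a single correct fragment. That fragment would be flagged, would read the same again, and would be accepted as novel variation on the wrong haplogroup. Real novelty gives exactly the same result, so the repeat cannot separate the two. The lone fragment will usually be the intruder, but seven products that may have shared a labelling error are not seven independent confirmations.

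The laboratory should amend this step before depositing anything. For each flagged pony, it should amplify all eight fragments afresh from the original extract, since stored products would preserve a swap. The assembly and haplogroup should then be rebuilt from those new readings alone. Unexpected substitutions can be kept if they recur within one coherent lineage, while any genome that still combines two lineages should be withheld for investigation.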